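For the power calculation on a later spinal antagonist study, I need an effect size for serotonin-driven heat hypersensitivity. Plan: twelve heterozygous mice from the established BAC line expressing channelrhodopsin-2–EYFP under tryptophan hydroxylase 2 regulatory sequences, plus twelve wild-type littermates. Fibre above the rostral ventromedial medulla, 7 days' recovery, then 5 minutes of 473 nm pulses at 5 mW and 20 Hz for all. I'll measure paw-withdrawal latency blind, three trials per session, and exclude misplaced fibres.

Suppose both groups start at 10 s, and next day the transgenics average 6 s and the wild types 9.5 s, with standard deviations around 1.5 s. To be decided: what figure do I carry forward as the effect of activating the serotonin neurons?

The first thing to settle is how much of the transgenics' 4 s fall would have happened without activating the neurons. Repeated testing, the implant and the light could all shorten latencies, but your wild types share them and fall by only 0.5 s, which you can subtract. Heating should be minor anyway, since 5 mW pulsed at 20 Hz averages only about 1 to 2 mW with typical pulse widths, probably warming the tissue by well under a degree.

I also considered whether the BAC transgene could alter sensitivity by itself, through its insertion site or extra sequence. To distort your estimate, it would have to leave both baselines at 10 s and then produce a difference of seconds overnight, independently of channelrhodopsin activation. That is unlikely, and the littermates are a suitable comparison.

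The more practical risk is powering the next study for the whole effect when an antagonist may reverse only part of it. Your estimate also has a rough 95% interval of 2.2 to 4.8 s, taking 1.5 s as the relevant standard deviation. Neither point changes the best estimate, but both affect how many mice you need.

Carry forward 3.5 s, the transgenics' 4 s fall minus the wild types' 0.5 s. That is 35% of baseline, or a standardised effect of about 2.3 with a standard deviation of 1.5 s. If you will analyse change scores, use the standard deviation of the individual changes instead. Then power the antagonist study for the smallest reversal you care about. At 80% power and a two-sided 5% level, complete reversal needs roughly five mice per group, while half reversal, 1.75 s, needs roughly thirteen.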